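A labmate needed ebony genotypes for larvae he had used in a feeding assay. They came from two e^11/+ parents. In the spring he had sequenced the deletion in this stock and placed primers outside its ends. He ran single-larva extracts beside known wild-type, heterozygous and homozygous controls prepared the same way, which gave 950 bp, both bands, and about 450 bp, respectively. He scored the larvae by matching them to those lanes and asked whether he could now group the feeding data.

Yes, he can group the data as scored. Ebony genotyping tends to go wrong when someone designs primers around the exon 2 transposon annotated for e^1 and trusts the predicted pattern. Homozygotes of that allele can yield a product of wild-type size, which hides the mutants. Laboratories have had mixed results, so anyone using e^1 should check dark adults from their own bottles first.

These larvae carry e^11, however, and its deletion was sequenced in the very stock he crossed. The 500 bp difference between his bands is what that allele should give. His heterozygous control also shows that the shorter product does not swamp the longer one in his extracts. Nothing here depends on an untested annotation.

He should read the upper band alone as wild type, the lower band alone as homozygous mutant, and both as heterozygous, with the usual glance at the totals for a ratio near 1:2:1. There is no need to add quantitative RT-PCR, since e^11 can have elevated mRNA while lacking detectable Ebony protein. The feeding analysis can go ahead.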